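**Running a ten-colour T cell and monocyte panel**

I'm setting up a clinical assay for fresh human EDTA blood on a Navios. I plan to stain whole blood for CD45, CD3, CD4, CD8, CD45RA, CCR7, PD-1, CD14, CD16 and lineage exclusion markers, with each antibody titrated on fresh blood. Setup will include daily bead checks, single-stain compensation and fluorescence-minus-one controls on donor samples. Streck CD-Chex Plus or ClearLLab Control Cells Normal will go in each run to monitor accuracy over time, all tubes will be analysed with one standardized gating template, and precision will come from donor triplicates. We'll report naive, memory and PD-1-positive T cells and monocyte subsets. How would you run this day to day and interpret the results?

I first check whether anything runs short. Roughly, 100 μL of blood holds 100,000 T cells and 40,000 monocytes, including 2,000–4,000 nonclassical ones. Titrated antibody should cover that, and collecting 10,000 monocytes gives about 4% counting error for the nonclassical subset. Time is tighter, because staining takes under an hour, while monocyte phenotypes can drift over several hours in EDTA.

My larger concern is that the controls are stabilized cells, whereas the titrations and gates come from fresh blood. Stabilization changes scatter, autofluorescence and some epitopes. As a rough illustration, CD3 at 100 times background survives a threefold signal loss and doubled background with 17-fold separation. CCR7 or PD-1 at five to ten times background would nearly merge with the negatives. Monocyte subsets are also vulnerable, since they depend on scatter and boundaries along a CD14/CD16 continuum.

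With one template, I therefore expect acceptable CD3, CD4 and CD8 results but distorted memory, PD-1 and monocyte results in the controls. Naive cells losing CCR7 would read as terminal effectors, and a control without resolvable PD-1 could not reveal a failed PD-1 reagent. Only a side-by-side comparison will show which markers survive in each product.

Day to day, I would run beads, verify compensation and stain within a validated window, initially about four hours. I would give the commercial control its own gates and lot-specific ranges, claiming accuracy only for populations with assigned values. For CCR7, PD-1 and monocyte subsets, I would include fresh donor blood with fluorescence-minus-one controls, ideally from recurring donors, and interpret patients against fresh-blood reference intervals. A consistent oddity confined to the stabilized control indicates a material effect and should never move patient gates, while a new shift in both materials means holding results and investigating.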